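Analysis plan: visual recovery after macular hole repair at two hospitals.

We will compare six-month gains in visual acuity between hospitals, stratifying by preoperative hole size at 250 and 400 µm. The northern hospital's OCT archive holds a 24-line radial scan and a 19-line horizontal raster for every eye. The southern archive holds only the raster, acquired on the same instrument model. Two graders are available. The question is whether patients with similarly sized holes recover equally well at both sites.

Both hospitals will be stratified using the same scan mode. A hole's minimum linear diameter is its waist along its widest meridian, and only about a quarter of the time is that meridian near horizontal. Standard rasters consequently read roughly 50 µm low. Taking each site's best available scan would compare northern holes with southern holes that are larger than their labels suggest. The primary analysis will therefore use unadjusted horizontal readings throughout, described as approximate lower bounds.

A secondary analysis will use radial sizes and their estimated equivalents, obtained as follows.

1. Graders masked to outcome will confirm that each radial set is centered on the hole and reject those that are not. Any new scans will be centered manually, with a fixation target for the fellow eye.
2. Using the 1:1 µm display, they will select the widest meridian and measure its narrowest gap parallel to the pigment epithelium, excluding any operculum.
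3. They will divide the perpendicular gap by that value. A ratio near one identifies a round hole.
4. We will calculate the mean radial-minus-horizontal difference in northern eyes and examine its dependence on size. The usual allowance of 45 to 50 µm has a narrow evidence base, so our own estimate takes precedence.
5. This offset will be added to horizontal-only readings, except in holes shown to be round. Radial readings will stay unchanged. Holes within about 40 µm below a cutoff will probably move up.
6. Each record will retain raw value, scan mode and probable group, because individual differences have a standard deviation near 60 µm.
7. Masked readings will be repeated after four weeks, with differences plotted against means. Repeatability, twice the standard deviation of the differences, should be about 25 µm for experts, up to 60 µm for trainees and 60 to 80 µm between graders. Agreement cannot exclude shared scan bias.

We will report the between-hospital difference in acuity gain under both stratifications.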